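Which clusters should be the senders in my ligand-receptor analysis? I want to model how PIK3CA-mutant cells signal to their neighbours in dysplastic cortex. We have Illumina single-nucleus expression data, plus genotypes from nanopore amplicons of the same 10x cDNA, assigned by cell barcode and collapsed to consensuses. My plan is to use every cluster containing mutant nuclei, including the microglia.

Your long reads were matched on cell barcode alone, which can inflate mutant calls despite consensus and hand you false senders. Make a strict call set in which every barcode and UMI pair must also occur in the Illumina data for PIK3CA, and choose sender types from that. Use your larger, permissive set only to compare mutant with reference-only expression inside those types, confirming that strict calls point the same way. Whether microglia carry such variants is contested, so if yours survive strict calling, test their DNA before dropping them.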